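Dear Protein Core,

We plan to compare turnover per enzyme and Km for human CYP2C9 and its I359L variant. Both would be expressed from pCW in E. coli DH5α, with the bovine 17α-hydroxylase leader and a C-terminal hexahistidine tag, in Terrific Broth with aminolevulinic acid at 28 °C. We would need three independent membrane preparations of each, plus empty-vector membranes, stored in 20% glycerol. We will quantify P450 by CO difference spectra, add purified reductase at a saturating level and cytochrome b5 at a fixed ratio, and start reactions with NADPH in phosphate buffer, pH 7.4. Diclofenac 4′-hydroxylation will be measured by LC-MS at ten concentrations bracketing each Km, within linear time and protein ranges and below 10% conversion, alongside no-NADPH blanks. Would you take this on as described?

Turnover per enzyme depends on the denominator, so the first question is whether the two proteins could be counted differently. If I359L folded or retained heme less well, its membranes would contain more apoprotein or P420, and normalizing to total protein or the histidine tag would make it look falsely slow. The CO difference spectrum avoids this by counting the thiolate-ligated enzyme at 450 nm. Substantial P420 would be visible in the same scan, and empty-vector membranes reveal the background from bacterial hemoproteins.

A less visible risk is unequal electron supply. Preparations with different expression levels bring different amounts of lipid per P450, which could alter how well the added reductase reaches the enzyme without disturbing any blank. However, saturating reductase largely removes this dependence, and cytochrome b5 is held at a fixed ratio. Any remaining difference in how productively the variant uses electrons is part of the phenotype being measured. The leader and tag could shift absolute constants relative to liver microsomes, but both proteins carry them, and residue 359 lies near the active site, away from either modification.

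Substrate availability could also distort Km if one set of membranes bound more diclofenac. At pH 7.4, though, diclofenac is mostly anionic, and binding should be modest at the low membrane concentrations this readily measured reaction needs. The variant may have a higher Km, but bracketing each value separately allows both curves to approach saturation. Low conversion and verified linearity address depletion, product inhibition and enzyme decay. Finally, E. coli has no P450s of its own and does not glucuronidate diclofenac, so competing metabolism is unlikely, while the blanks would expose contaminating product.

None of these risks appears large enough to justify altering the design, and the core should take the work on as described. Confidence is high that it will give a fair comparison of turnover and apparent Km for diclofenac in this reconstituted system.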